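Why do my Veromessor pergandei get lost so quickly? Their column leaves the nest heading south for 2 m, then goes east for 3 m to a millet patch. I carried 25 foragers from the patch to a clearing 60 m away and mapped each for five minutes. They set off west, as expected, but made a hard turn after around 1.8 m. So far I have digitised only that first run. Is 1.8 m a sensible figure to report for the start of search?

Accepted answer: They may not be lost yet. Their return route goes west and then north, and this species can switch to the second bearing on strange ground with no trail. The switch often comes well before the full distance to the corner, so direction is what you need to examine.

Digitise the remainder and take each ant's heading between her first and second sharp turns. Check for a common direction with a Rayleigh test. If there is one, see whether the 95% confidence interval around it contains north. That would support route retracing, while east would suggest backtracking.

You can also distinguish retracing from aiming at home. An ant turning at 1.8 m would have her nest 1.2 m west and 2 m north, giving atan2(−1.2, 2), or about 329°. Work this out for every ant and compare it with her actual heading using a paired circular test.

Then examine later segments, and report search from the point where headings lose their common direction. Few colonies have been examined this way, so confirm it in yours before assuming it.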